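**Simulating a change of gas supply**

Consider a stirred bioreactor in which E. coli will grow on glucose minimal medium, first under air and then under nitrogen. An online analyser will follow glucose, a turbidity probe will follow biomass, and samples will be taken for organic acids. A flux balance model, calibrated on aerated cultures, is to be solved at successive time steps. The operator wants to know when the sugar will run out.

Test the model's ATP maintenance separately for the nitrogen phase. Once anaerobic growth is fast and steady, measure growth, glucose uptake and succinate secretion. Close oxygen, fix growth and succinate, minimise glucose uptake, and compare the result with the measurement.

Merely closing oxygen carries the aerobic energy demand into every later time step, which can bring predicted depletion too early. For NCM3722 derivatives growing steadily on glucose, maintenance fitted with iML1515 reaches roughly 70 mmol ATP/gDW/h in fast aerobic growth. Anaerobically it stays near 20 across growth rates. Laboratories differ on this gap, and those figures do not cover the transition between gases or microaerobic growth, so treat them as a starting point.

If uptake agrees within error, retain the existing values for that phase. Otherwise, collect the same measurements at several anaerobic growth rates. Write maintenance as slope × growth rate + intercept, and adjust both coefficients until minimum uptake matches the data. Rescaling the aerobic line would preserve its shape. Use the new pair once the reactor is fully anaerobic.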